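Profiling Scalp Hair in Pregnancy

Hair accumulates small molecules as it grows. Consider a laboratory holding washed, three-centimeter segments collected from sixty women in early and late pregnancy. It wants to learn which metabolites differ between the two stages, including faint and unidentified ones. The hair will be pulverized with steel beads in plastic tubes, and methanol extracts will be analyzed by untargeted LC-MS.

The central rule is to move the dry powder to a clean tube before it meets solvent. Extracting in the milling tube saves material, but the beads scratch its wall, and methanol then leaches contaminants even from high-quality plastic. These raise the background and can suppress metabolite signals. Weighing corrects for lost powder, whereas blank filtering cannot recover a suppressed peak.

1. Rinse the milling tubes three times with methanol. Wash the beads three times each with water and isopropanol, and dry everything completely.
2. Vacuum-dry the hair to constant mass, allowing about five hours, because hair that feels dry still holds water.
3. Mill short pieces dry with three beads for about 30 seconds.
4. Pour the powder, without beads, into a clean, tared tube and weigh it. Do not scrape or rinse out the remainder.
5. Add 1 mL of methanol and sonicate for one hour in an ice bath.
6. Centrifuge until clear and move a fixed volume of supernatant to another clean tube.
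7. Evaporate under vacuum at room temperature, redissolve in 100 µL of 1:1 acetonitrile and water, and place in a glass insert.
8. Discard features below three times their intensity in blanks taken through every step, including milling and a mock transfer.
9. Calculate normalized intensity as feature intensity divided by transferred powder mass.

Beforehand, find the shortest milling time at which filtered feature counts plateau, and use pooled extract to select the injection volume giving the most features with little saturation.

Evidence for the size of the transfer's benefit is limited. Measure it locally by comparing feature counts and total signal between blanks extracted in milled tubes and transfer blanks. Inspect real samples for polymer series too, since empty tubes may wear differently and debris can accompany the powder.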